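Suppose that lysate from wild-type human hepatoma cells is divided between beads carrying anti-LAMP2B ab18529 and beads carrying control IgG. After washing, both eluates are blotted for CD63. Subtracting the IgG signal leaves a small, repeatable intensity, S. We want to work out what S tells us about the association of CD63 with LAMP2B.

This antibody can also capture LAMP2A, which associates with CD63. Thus, approximately, S = aA + bB, where A and B are the captured isoform amounts, and a and b are CD63 signals per unit captured. A positive S therefore allows b = 0.

Since evidence for co-capture is limited, test whether A is positive by blotting your eluate with anti-LAMP2A ab18528. If so, force A = 0 by knocking out exon 9A, checking that LAMP2B and CD63 remain in the input. Now S = bB. Assign CD63 to LAMP2B only if the signal persists here and disappears without LAMP2B.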